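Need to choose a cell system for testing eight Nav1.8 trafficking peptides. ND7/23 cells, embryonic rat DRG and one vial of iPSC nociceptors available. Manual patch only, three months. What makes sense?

I'd screen in ND7/23 cells transfected with Nav1.8, then confirm the best two peptides in rat DRG. That gives you manageable throughput by manual patch, followed by a test against native trafficking machinery. Take any ankyrin-3 peptides straight to cAMP-stimulated DRG, since they can look inert at rest, probably because ankyrin retains the extra channels that cAMP sends to the surface.

1. Spend weeks 1 to 3 establishing the current. Cotransfect Nav1.8 and GFP, record after about 48 hours, and use 300 to 500 nM TTX to block endogenous sodium currents. Expression is often poor, so aim for at least 500 pA, trying overnight incubation at 28 to 30°C if needed.
2. Screen during weeks 4 to 8. For permeant peptides, start at 10 µM for 24 hours and measure current density in 12 to 15 cells each across three transfections. Work blind, with scrambled controls on the same day.
3. Use the remaining month for confirmation in three DRG preparations. Check their TTX-resistant current early, because embryonic neurons express less Nav1.8 than adult ones. Culture with about 50 ng/mL NGF. To stimulate, follow peptide pretreatment with 250 µM 8-Br-cAMP for 30 minutes at 37°C just before recording, and confirm it raises current in scrambled controls. For targets other than ankyrin-3, pilot both states.

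Go straight to DRG with fewer peptides if expression is still poor at week 3 or ND7/23 cells lack the targeted binding partner. Save the iPSC vial unless your peptides are human-specific, since maturation takes many weeks and Nav1.8 current is often small.

Before ordering anything, check that the targeted site is conserved between rat and human. Also apply hits acutely, because direct block can masquerade as reduced trafficking.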